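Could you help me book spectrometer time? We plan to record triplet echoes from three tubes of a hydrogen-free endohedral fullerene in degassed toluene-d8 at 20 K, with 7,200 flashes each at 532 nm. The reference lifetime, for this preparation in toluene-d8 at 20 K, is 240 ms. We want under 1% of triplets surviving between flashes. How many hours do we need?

Your schedule rests on a borrowed lifetime for a very slow decay, so I first checked where it applies. Decay rates add, and when their sum is small, even a weak contribution from the surroundings counts. Moving such a fullerene from ordinary to deuterated toluene can lengthen its lifetime by about a third. That error requires a change of matrix between reference and experiment, however, and your figure already belongs to the glass you will use.

Take 240 ms as it stands. The limit is 1/(0.240 s × ln 100), or 0.9 Hz, so run at 0.8 Hz. Each tube needs 2.5 hours, so book 7.5 hours plus cooling and tuning.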